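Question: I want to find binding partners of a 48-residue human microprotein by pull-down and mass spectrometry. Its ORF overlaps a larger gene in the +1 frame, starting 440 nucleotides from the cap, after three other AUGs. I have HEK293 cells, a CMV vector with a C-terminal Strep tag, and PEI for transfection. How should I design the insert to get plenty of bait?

Best answer: Moving an internal ORF into a vector means deciding how much upstream sequence to leave behind. That choice can affect whether ribosomes recognise the start or scan past it, even with the Kozak motif intact. Nobody knows the mechanism.

If you trim your 440 nucleotides to escape those three AUGs, you might get lots of transcript and too little bait to recover any partners. The evidence is only one gene deep, so test it on yours.

A native leader can more than repay the cost of its AUGs. Build three inserts: the ORF with its Kozak context, the ORF with its entire leader, and the long version with all three upstream AUGs mutated. The last is my bet for yield. Compare protein and mRNA after PEI transfection, since the advantage can dwindle with mRNA delivery and invert in cell-free reactions. Confirm the band with a start-codon mutant, then scale up the best producer.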